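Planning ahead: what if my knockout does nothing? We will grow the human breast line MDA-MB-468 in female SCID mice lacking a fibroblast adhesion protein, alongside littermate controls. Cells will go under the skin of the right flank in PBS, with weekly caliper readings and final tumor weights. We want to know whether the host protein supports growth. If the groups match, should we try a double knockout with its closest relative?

Best answer: Before breeding anything, notice that you would have tested the host's contribution in just one tissue. A graft meets different neighbors in different places, so something dispensable in one location may be needed in another.

Your flank tumors ask only whether the protein matters under the skin. Matching weights could send you hunting for a redundant gene when the single knockout already has an effect in the breast. With another breast line, MDA-MB-231, host integrin α11 loss reduces fat pad growth without a detectable subcutaneous effect, although the subcutaneous evidence is thin. For your line and protein, this is only a suspicion.

To check it, randomize age-matched females of each genotype to flank or fourth mammary fat pad, using one cell preparation and dose. Pilot both sites to set timing and group sizes, then test the genotype-by-site interaction on log volume. Don't simply adopt the fat pad for all future host comparisons, since growth differences among Rag1-null strains carrying MDA-MB-231 can appear only subcutaneously. Either site can miss a host effect, so run both and attach the site's name to any negative result.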